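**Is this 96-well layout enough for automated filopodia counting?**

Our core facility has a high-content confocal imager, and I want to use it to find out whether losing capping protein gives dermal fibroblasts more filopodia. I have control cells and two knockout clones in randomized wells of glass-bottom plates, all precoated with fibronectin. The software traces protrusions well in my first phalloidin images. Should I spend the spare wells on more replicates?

**Best answer:** Spend them on different surfaces, starting from uncoated plates. Fibronectin can push these knockouts toward stress fibers and large adhesions while hiding their extra filopodia, so more replicates could simply repeat a false negative. Give every line bare-glass, poly-L-lysine and fibronectin wells at the same serum level. Subtract the matching control count within each coating, then compare those differences. Slow the plate washer to retain loosely attached cells, and film some weakly adhesive wells, because software can mistake retraction fibers for filopodia. Report your answer separately for each surface.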